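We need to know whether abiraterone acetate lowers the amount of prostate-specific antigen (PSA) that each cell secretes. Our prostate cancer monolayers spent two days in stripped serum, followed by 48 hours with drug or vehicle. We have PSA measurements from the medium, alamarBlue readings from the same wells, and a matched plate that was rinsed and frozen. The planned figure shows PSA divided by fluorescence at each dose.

Start with what the denominator contains. Subtract blanks and express everything as a fraction of the stripped-serum vehicle. Let N be cell number, s secretion per cell, and R dye reduction per cell. Then PSA is approximately P = N × s, and fluorescence is F = N × R.

The planned ratio is therefore P/F = s/R, which equals secretion per cell only when R is one. In androgen-deprived monolayers, abiraterone acetate can raise fluorescence dose-dependently while DNA and ATP hold steady or slip. R then exceeds one, and the figure would show dose-dependent PSA suppression even if secretion were unchanged. Cell-free blanks cannot remove this bias, because it arises in the cells.

Assay DNA in the frozen plate to obtain relative DNA, D, and plot P/D. Also calculate R = F/D at each dose. The original ratio would understate secretion per cell by 100 × (1 − 1/R) percent.

The effect is documented in only a few related cultures from one laboratory, so determine R in your own independent repeats.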